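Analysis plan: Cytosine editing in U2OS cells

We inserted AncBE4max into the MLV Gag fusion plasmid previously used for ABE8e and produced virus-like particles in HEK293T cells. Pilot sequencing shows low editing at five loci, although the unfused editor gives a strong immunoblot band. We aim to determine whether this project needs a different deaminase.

Screening faster deaminases is the usual first move, but native Gag codons may be restricting fusion supply, which neither the immunoblot nor ABE8e's success excludes. We will first human-optimize only the fusion's Gag codons, preserving its amino acids, and produce both versions in parallel. We will compare editor-to-p30 ratios by ELISA and editing at a matched dose, paired by locus. Roughly doubled cargo is plausible, though evidence is limited. A rise in both measures will indicate limiting supply. More cargo without more editing will prompt checks of guide loading, release, repair and deaminase activity.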